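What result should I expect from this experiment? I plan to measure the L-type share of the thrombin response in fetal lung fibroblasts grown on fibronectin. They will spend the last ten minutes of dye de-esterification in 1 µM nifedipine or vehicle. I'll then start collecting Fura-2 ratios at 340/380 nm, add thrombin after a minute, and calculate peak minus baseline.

Many people would fret about uneven dye loading, but your ratio measurement largely cancels it.

I'd look harder at the interval when cells sit unobserved with an inhibitor. Anything else it does to the measured quantity ends up attributed to its target. In assays of cellular recycling, lengthy treatment with a degradation blocker can change reporter counts even in mutants lacking that pathway, possibly through other disturbances.

Likewise, your difference could appear without any L-type channels. A higher starting ratio or partly drained stores would give a smaller thrombin response and an inflated share. Calcium still climbing could instead hide real block.

So you may see inhibition, but couldn't yet interpret it. Even 1 µM nifedipine can elevate lung fibroblast calcium, though too little is known to predict your line. Start with 50 mM KCl substituted for NaCl. If thrombin-responsive cells ignore it, expect little genuine L-type contribution. Then image fresh coverslips from two minutes before nifedipine through the entire incubation, with vehicle for comparison. If the ratio rises before thrombin, rely on depolarisation and an unrelated blocker, tested alone first.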